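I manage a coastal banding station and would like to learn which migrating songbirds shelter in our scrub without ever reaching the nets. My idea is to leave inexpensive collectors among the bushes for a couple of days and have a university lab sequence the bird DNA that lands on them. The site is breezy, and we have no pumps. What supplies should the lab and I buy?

Most people would reach for something tacky, hoping to hold more windblown dust. However, adhesive plate seals give messy, multi-banded PCRs that resist troubleshooting, and paraffin dressings tend to reveal fewer animals. Buy plain sterile cotton gauze, hang it dry for two days, and have the lab extract whole pieces using DNeasy Blood & Tissue. This can roughly double the vertebrate list relative to paraffin, but much of the gain disappears with other kits. It is not established for windy coasts, so first compare same-sized collectors there, allocating kits at random.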